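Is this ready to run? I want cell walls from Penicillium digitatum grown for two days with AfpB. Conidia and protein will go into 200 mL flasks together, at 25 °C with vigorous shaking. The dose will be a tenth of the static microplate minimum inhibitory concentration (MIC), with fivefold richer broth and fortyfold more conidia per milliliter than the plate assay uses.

Not until you have checked the dose, because you are measuring potency in one setting and relying on it in another. An inhibitory concentration reflects the whole assay, so changing several conditions can shift it in ways that intuition misses.

You might expect extra food and spores to protect the flask cultures. Yet AfpB added at inoculation can prevent their growth at roughly MIC/60, and leave only about 5% of normal biomass at MIC/130. The cause is unknown. At MIC/10, expect no walls to analyse.

Set up a pilot with your intended flasks, broth, inoculum, shaking and harvest time. Halve the dose stepwise from MIC/16 to around MIC/1,000, include an untreated flask, and weigh the mycelium. Extend the series if it misses partial growth. Commit to the main run once a dose, probably well under MIC/100, repeatably inhibits while supplying enough wall material.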